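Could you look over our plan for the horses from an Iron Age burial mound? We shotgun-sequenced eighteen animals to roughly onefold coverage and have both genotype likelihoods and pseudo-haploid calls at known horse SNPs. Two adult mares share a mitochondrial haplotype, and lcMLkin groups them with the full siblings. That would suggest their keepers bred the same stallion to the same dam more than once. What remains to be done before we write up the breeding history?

First make sure those mares are not dam and foal. lcMLkin can inflate k0, the proportion of the genome with nothing shared by descent, enough to misplace such a pair despite good coverage. Its error rate in horses is unclear, so examine all your first-degree pairs.

1. Calculate b, the average mismatch rate between unrelated horses from the mound.

2. Plot mismatches divided by overlapping SNPs along each autosome, starting with 1 Mb windows. Widen them until sqrt(p(1−p)/n), for rate p and n SNPs, is well below 0.25b.

3. Look for long runs at b, 0.75b and 0.5b, which mark siblings. Dam and foal stay near 0.75b, so the overall averages are identical. Compare with secure pairs at similar depth if you have any.

4. Seek confirmation from shared segments, which cover almost everything in dam and foal and about three quarters in sisters. The GLIMPSE and ancIBD workflow was set up for humans, so it would need a horse reference panel, a genetic map and validation.

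If both checks agree, follow them over k0. If they conflict or are too noisy, report first-degree relatives of unresolved type and drop the repeat-mating claim.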